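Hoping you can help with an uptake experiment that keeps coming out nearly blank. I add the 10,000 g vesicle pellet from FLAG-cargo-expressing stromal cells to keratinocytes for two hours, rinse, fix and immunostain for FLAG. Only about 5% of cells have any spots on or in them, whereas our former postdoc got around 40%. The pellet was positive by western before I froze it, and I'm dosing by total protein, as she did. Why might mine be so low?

My best bet is that you're adding fewer intact vesicles than she did, especially if she used hers fresh. A western detects FLAG whether or not the vesicles are intact. I'd consider these causes in order:

- Freezing may have ruptured or clumped them. Use them fresh, or freeze single-use aliquots at −80°C in PBS with 25 mM trehalose, and resuspend gently. Avoid clearing spins and filters, which remove large vesicles.
- Your protein may include more serum or debris, or your producers may express less cargo. Harvest healthy cells, preclear at 2,000 g, wash the pellet and compare FLAG per microgram with her material, if any remains.
- Staining may be losing the signal. Rinse gently and try 0.1% saponin throughout, since routine Triton can extract vesicle cargo and may strip large surface vesicles even after fixation. Alternatively, try 0.0015% SDS plus 0.0006% Triton in PBS for eight minutes at room temperature, with one gentle wash. This macrophage recipe may not reach internalized cargo, so compare it with saponin.
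- The keratinocytes may be too confluent or differentiated. Match her density, passage and calcium level.

For the quickest test, split a fresh prep, freeze and thaw half, and apply equal volumes at your usual dose and three times that, alongside untreated cells. Also stain some of each half on polylysine-coated glass, with producer cells as a positive control.

If only fresh material works, it's storage. Few spots on glass from either half, even with gentler permeabilization, suggest a poor prep, while dim producers indicate expression or staining. Plenty of spots without uptake points to the keratinocytes, so thaw an earlier passage.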